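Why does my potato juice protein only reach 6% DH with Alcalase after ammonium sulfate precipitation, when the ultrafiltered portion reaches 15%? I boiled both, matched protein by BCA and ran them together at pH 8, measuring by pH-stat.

My best bet is leftover ammonium sulfate. Salt encourages dense, poorly digestible aggregates during boiling. Ammonium also skews BCA and buffers at pH 8, making the titration sluggish.

Dialyse or diafilter until the conductivity matches the ultrafiltered portion, then repeat the BCA, boil at about 10 g/L and homogenise. Run it beside ultrafiltered protein with and without added ammonium sulfate, including enzyme-free blanks. If salt reproduces the drop, you have your cause. Compare digestion by SDS-PAGE, since ammonium also interferes with OPA and TNBS.

If desalting doesn't help, your cut may have enriched potato protease inhibitors, some of which survive boiling. Check whether a little of each boiled preparation slows a casein digest. If the precipitated one inhibits more, heat it longer or stay with ultrafiltration.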